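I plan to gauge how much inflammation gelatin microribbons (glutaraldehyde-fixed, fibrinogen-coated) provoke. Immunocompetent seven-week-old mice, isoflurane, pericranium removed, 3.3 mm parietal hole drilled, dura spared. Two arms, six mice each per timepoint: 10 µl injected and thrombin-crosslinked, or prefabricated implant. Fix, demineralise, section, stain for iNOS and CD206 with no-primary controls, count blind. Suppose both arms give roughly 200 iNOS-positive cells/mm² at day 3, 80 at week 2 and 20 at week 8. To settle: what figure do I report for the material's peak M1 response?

iNOS staining marks inflammatory, M1-like cells regardless of what recruited them. Stripping pericranium and drilling bone cause bleeding and tissue damage, which themselves draw in macrophages and neutrophils over the first few days, subsiding over weeks. That is the same time course as 200, 80 and 20 cells/mm².

Could the surgical share be small enough to ignore? There is no basis for assuming so at day 3, when wound inflammation is strong. Both arms have the injury and the material, so their agreement only suggests that delivery method makes little difference. No-primary controls check staining background and cannot separate the two causes. The ribbons could account for most of the 200 or very little.

Add a defect-only arm with identical surgery, six mice per timepoint, and count matching regions, including the defect margins. The excess over that arm estimates what the scaffold adds.

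No figure for the material's own peak can be reported yet. Report roughly 200 iNOS-positive cells/mm² at day 3 as the highest sampled response to surgery plus scaffold.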